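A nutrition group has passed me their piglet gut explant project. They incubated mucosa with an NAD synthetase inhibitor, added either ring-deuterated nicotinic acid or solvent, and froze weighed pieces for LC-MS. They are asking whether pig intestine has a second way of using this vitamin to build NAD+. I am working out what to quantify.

The usual first move would be calculating percent labeled NAD+. That could hide the very route they want, because BST1 can turn labeled nicotinic acid riboside into unlabeled nicotinamide riboside using the tissue's nicotinamide.

Instead, I need total and unlabeled NAD+ per gram, each expressed as the tracer mean minus the solvent mean, with confidence intervals and inhibitor present throughout. Similar positive differences, plus increases in both of those ribosides, would point to base swapping. I'm extrapolating from slim mouse evidence, so I'll also verify that this mucosa expresses BST1.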